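Dear student,

A stained bacterial culture well often shows a purple ring at the waterline and a film on its floor. Oxygen-free respiration can thicken mainly the floor film, but dissolve both for one reading and a heavy ring can swamp the change.

Immunologists meet something similar when they rank T cell mixtures by the dose giving a half-maximal response. The majority sets that dose, so a highly sensitive minority goes unseen. Either way, one number speaks for populations that disagree. Now to your plan.

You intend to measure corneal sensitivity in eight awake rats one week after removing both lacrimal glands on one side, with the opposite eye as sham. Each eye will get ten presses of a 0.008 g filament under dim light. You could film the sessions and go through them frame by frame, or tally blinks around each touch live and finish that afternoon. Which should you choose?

A live tally also has two populations inside it. Blinks during pressure are your floor film, or your overlooked minority, and blinks on release can drown out their change. Worse, at one week the two can move oppositely: dry eyes blink less under pressure but often on release, so you could report hypersensitivity where the pressure response has fallen.

Choose the camera, with tip and lids in view. Count closures beginning between contact and lift-off as your sensitivity score. Log new closures just after removal separately, piloting a half-second window, and report release-only and combined percentages alongside.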